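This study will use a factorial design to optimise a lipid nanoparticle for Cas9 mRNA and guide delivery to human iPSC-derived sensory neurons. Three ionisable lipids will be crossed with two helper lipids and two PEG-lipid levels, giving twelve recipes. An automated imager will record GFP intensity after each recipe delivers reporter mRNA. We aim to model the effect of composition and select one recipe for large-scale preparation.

**Response variable.** The model will be fitted to the percentage of target sequences carrying insertions or deletions. GFP intensity will not serve as the response or as a filter. In cultured human neurons of stem cell origin, a severalfold advantage in brightness can go with less than half the editing. A model that fitted fluorescence perfectly could therefore still point to the wrong recipe.

**Stage 1: imaging.** Reporter images will be reviewed for evidence of delivery and visible damage. Low-intensity recipes will advance together with high-intensity ones, because a recipe removed here could never be recognised as the best editor.

**Stage 2: editing cargo.** Each recipe will be remade with Cas9 mRNA and an identical chemically modified guide at a mass ratio of 1:1. Three wells per recipe will receive 125 ng total RNA per 20,000 cells in 100 µL. Holding guide and dose constant keeps them from being confused with composition.

**Stage 3: measurement.** All wells will be harvested for target sequencing two weeks after dosing, and survival will be recorded. Edits accumulate slowly in neurons and are still rising at four days, so an early harvest would understate the final level.

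**Stage 4: interpretation.** Mean editing, individual well values and survival will be reported for each recipe. Any disagreement with the imaging order will be described without assigning a mechanism, since none is established. We will not treat low brightness as a predictor of good editing.

**Stage 5: confirmation.** Before scale-up, the leading recipe will be prepared afresh and tested on a new batch of neurons. The conclusion will cover this cargo and cell type, and a change of cargo will require another comparison.

**Selection rule.** Among recipes with acceptable survival, the one with the highest confirmed editing will be scaled up, wherever it falls in the imaging results.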